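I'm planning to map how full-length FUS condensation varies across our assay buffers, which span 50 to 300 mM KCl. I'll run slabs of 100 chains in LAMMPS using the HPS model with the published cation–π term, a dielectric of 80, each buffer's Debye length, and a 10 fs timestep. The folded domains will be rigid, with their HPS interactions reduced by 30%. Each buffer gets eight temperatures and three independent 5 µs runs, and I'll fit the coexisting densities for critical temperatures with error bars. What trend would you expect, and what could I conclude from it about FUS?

I would expect a nearly flat trend, perhaps with a slight fall in critical temperature as salt rises, though I am less sure of the sign than of the small size. KCl enters your model only through the Debye length, which shrinks from about 1.4 to 0.55 nm. At a dielectric of 80, that changes a charged contact by a few tenths of kT. Only about a sixth of FUS residues are charged, and attractions and repulsions partly cancel.

That small contribution has to register against the hydropathy and cation–π attractions, neither of which responds to salt. FUS has dozens of arginines and tyrosines, so the added term is likely to dominate cohesion and may push critical temperatures well above your assay range. In real buffer, ions also alter hydration, associate with side chains and can change cation–π contacts. Even at molar KCl, your model would merely approach an uncharged chain with the same stickiness. The main risk is therefore reading a flat curve as evidence that FUS is insensitive to salt, when the force field largely built that in.

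Sampling worries me less. With 100 chains the dilute phase will be almost empty at low temperatures, but warmer points should support a fit. The timestep and rigid domains are reasonable and common to all buffers. Longer runs would tighten the error bars without supplying the missing salt dependence.

Run only 50 and 300 mM first, with temperatures that bracket the transition, and fill in the other buffers only if the difference clearly exceeds the replicate uncertainty. Either outcome tells you how much charge screening contributes within this model. To say how FUS itself varies, measure its saturation concentration in your buffers by pelleting the condensates and assaying the supernatant.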